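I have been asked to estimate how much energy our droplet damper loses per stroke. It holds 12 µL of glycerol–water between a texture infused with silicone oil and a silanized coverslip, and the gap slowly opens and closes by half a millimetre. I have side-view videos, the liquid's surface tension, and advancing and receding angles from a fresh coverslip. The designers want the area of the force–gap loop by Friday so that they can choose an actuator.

That area depends on the coverslip's angles, so can I trust the fresh values? Probably not. Oil can creep over the bridge and only partly wet the coverslip, leaving a ridge that pins instead of lubricating. I should expect roughly twice the dry angle range, with no advancing or receding plateaus, while the infused end does nearly all the sliding. I will extract angle and radius at each end from the videos and confirm transfer with dyed oil. Then I will calculate the loop from those angles, using the oil-cloaked drop's tension.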